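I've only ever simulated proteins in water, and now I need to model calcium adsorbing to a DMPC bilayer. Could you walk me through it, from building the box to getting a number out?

Build the bilayer in CHARMM-GUI Membrane Builder with 64 DMPC per leaflet, about 60 waters per lipid and 20 CaCl₂, roughly 150 mM. Make a salt-free control too. Swap in the charge-scaled prosECCo75 topologies and matching ions. CHARMM36's default NBFIX corrections suppress direct calcium contact and underbind on PC, while older parameters overbind badly.

Run at 310 K, safely above DMPC's transition near 297 K, following the supplied minimization and equilibration steps. The main change from proteins is semi-isotropic pressure coupling. Keep the 2 fs step, PME and 1.0 to 1.2 nm force switch, with dispersion correction off. The control should settle near 0.60 to 0.63 nm² per lipid (box area divided by 64).

Run three replicas of 0.5 to 1 microsecond. Using gmx select, count each calcium ion once if it is within about 0.325 nm of any phosphate or carbonyl oxygen (the first minimum of their radial distribution function). A density peak won't give you this, because hydrated and bound ions can sit at the same depth. Discard everything before the count plateaus. Check that ions also leave, and extend the runs if they rarely do.

Your number is the mean bound count divided by 128, with its standard error across replicas. Report it against the free concentration, read from the water plateau of a bilayer-centered gmx density profile, because adsorption depletes the solution.

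To validate it, compare headgroup α and β order parameter changes with published NMR data for PC bilayers at the same free concentration. Too weak a response points to underbinding.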